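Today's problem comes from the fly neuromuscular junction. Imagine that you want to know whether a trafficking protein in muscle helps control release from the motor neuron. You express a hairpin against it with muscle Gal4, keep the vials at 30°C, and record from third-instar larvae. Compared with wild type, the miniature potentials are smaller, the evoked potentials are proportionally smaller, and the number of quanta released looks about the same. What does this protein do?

The quick answer, that it sets quantal size and leaves release alone, could be wrong on both counts. At this temperature, the driver by itself can take roughly a third off quantal size. The neuron compensates by releasing about half again as many quanta. So your small minis may belong to the driver, while your apparently normal release may be the real phenotype. Notice that demanding a difference from both driver and wild type would throw that phenotype away.

How do you find out? Raise four groups together: wild type, hairpin alone, heterozygous driver with a neutral hairpin, and your knockdown. At every junction, divide the mean evoked potential by the mean mini to get quantal content. First compare driver with wild type, which tells you where you are starting. Check hairpin alone against wild type for leak or insertion effects. Then test the knockdown against the driver.

Now express the knockdown's quantal size and content as fractions of the driver's, and call them m and q. If m is one half, full compensation needs q to be 1/m, or two. Between one and two is partial, and one or less means nothing extra. If m stays at one while q drops, you may have removed the existing compensation, or you may have lowered baseline release.

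Have you found a homeostasis gene? You cannot say yet, because heat combined with impaired receptors can make compensation collapse anyway. Repeat everything at 25°C, which is the better starting temperature whenever expression suffices. Confirm the knockdown, because cooler Gal4 is weaker, and keep the driver control, because its effect can persist. Show that a similar receptor impairment is compensated in your conditions. Check input resistance and bouton number too, as either can fall with heat.

These rough sizes come from a single laboratory, the mechanism is unknown, and hairpins were not tested. Let your own controls tell you how large the effect is.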